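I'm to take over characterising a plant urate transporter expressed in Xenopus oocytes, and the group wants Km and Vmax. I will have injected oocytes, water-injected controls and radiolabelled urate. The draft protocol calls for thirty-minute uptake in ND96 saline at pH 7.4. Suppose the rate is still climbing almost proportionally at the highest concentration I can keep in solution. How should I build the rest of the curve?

More points on the straight portion would only refine Vmax/Km. I need more dissolved urate, and pH 10 would provide it.

My instinct is to reject that because of the urate dianion and harm to the oocytes. However, ionisation alone doesn't predict uptake. Human and mouse SVCT1 in HEK293 cells can transport tracer urate at much the same rate at pH 10 and pH 7.4 over five minutes, for reasons nobody has established. I can't assume that for another protein, for oocytes or for thirty minutes. If my transporter uses protons, it could lose most of its activity. A small pilot is the way to find out.

First I'll see whether five minutes gives enough counts. Then I'll compare 10 µM labelled urate in the usual saline and in saline containing 20 mM CAPS at pH 10, with sodium and osmolarity matched. Each condition gets its own water-injected controls for subtraction. I'll measure the final pH and check the oocytes for damage and leakage. If I need a longer incubation, all these checks must cover its full length.

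If net uptake is maintained in intact oocytes, I'll prepare the whole series at pH 10, up to 1.5 mM. I'll verify linearity with time at low and high urate, subtract controls at every concentration S, and fit v = Vmax × S/(Km + S). Without a clear approach to a plateau, I'll have to describe the constants as loosely determined.

They will go into the report as pH 10 values. Km and Vmax could change together and leave tracer uptake untouched. If the group wants to apply the affinity at pH 7.4, I'll also compare the buffers at about 500 µM, where a difference would reveal shifted kinetics and rule that out.

So the pilot comes first. If it passes, I use the alkaline series. If it fails, I keep pH 7.4 and report clearance, v/S, across the concentrations that dissolve.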